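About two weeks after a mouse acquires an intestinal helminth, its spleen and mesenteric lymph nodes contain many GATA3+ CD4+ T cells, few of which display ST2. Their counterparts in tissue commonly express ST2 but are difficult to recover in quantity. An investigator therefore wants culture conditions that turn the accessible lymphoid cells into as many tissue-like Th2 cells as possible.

Reaching the tissue state takes priming followed by a tissue signal. Infection supplied the priming, so IL-4 and anti-IFN-γ are redundant. Anti-CD3/CD28 is actively counterproductive, reducing the proportion and total of ST2+ cells even when IL-33 is available. What remains to be supplied is growth support and the tissue signal. Hence, culture total CD4+ cells for five days with just human IL-2 (100 U/mL) and mouse IL-33 (25 ng/mL). Supplementary TSLP helps only when paired with IL-25. This is established only for Heligmosomoides polygyrus, so otherwise count ST2+ Th2 cells with and without anti-CD3/CD28.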